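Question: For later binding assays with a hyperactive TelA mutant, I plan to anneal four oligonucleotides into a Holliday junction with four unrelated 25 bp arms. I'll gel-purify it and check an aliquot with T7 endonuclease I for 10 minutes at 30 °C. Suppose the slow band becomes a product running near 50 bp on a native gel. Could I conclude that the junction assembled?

Best answer: You are inferring a structure from fragment sizes, which works only if the cutting rule holds for that kind of substrate. There is an exception close to your work. Junctions that hyperactive TelA makes at inverted repeats can give mainly single arms with this nuclease, sometimes even when the centre is asymmetric. The reason is unsettled, but anyone expecting two-arm products there could dismiss a real junction.

Your junction, however, is annealed from strands that give four unrelated arms. It has no inverted repeat, and TelA has no part in making it. For an ordinary asymmetric junction, the textbook prediction stands: two opposing strands are cut, leaving nicked duplexes two arms long. So yes, take conversion to about 50 bp as good evidence of assembly, and go on to your binding assays.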